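Cells keep responding while we prepare them, so a preparation can create the state it is supposed to reveal. Proximity assays offer an example. Drugs that stall ribosomes are used to keep partner proteins attached for detection, yet harsh treatment can reduce the signal. Probably the cell shuts down translation initiation, and a partner that needs active translation leaves.

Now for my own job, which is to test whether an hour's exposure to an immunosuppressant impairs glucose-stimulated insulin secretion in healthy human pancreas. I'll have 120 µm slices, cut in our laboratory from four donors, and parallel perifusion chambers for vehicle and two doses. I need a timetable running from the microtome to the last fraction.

Slicing is my equivalent of the stalling drug, a step meant only to give access, and secretion is the activity it could disturb. If the vehicle slices already respond feebly, there's less for the drug to take away. I might miss real harm, or describe an effect peculiar to injured tissue. The ribosome workers can soften or omit their treatment. I can't omit cutting, so I must let its effect fade.

Human slices do lose some glucose responsiveness temporarily after cutting, probably from stress, and a few hours' washout doesn't seem to recover it. I'll therefore culture them for about 24 hours first, well oxygenated on gas-permeable dishes at 30 °C, with protease inhibitors and medium changes every 8–12 hours. Next day come 60–90 minutes in low glucose and a 90-minute flush, with drug or vehicle for its final hour, and collection starts around hour 27.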